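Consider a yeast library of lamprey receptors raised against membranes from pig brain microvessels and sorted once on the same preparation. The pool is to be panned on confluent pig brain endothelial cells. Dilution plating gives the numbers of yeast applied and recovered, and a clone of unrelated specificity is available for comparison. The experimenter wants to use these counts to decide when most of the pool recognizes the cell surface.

The natural first move is to pan directly and watch recovery rise above the unrelated clone. To see why that falls short, follow the antigens. Microvessel membranes can carry extracellular matrix, so the pool contains a fraction s of surface binders and a possibly larger fraction m of matrix binders. Monolayers also deposit matrix, and retain these classes with probabilities a and b:

Cell recovery ≈ sa + mb + background.

The control estimates only the last term. Separating the others requires a cell-free surface that captures matrix binders with probability c:

Matrix recovery ≈ mc + background.

Passing yeast over this surface first multiplies the odds s/m by an extra 1/(1 − c) each round, or 1/(1 − c)ⁿ over n rounds. Collagen lacks most matrix antigens, making c small, and starting late makes n small. We should therefore use the target cells' own matrix from round one onward.

1. Starting a week early, treat 90% confluent cultures with 500 kDa dextran sulfate for 4–6 days. Establish a tolerated dose, which may be far below the 5% sometimes used.
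2. Decellularize without enzymes, using 0.5% Triton X-100 and 20 mM ammonium hydroxide briefly. Rinse fully and verify the matrix.
3. Block matrix and normal confluent plates for 30 minutes. Use PBS with 1% BSA at 4°C throughout panning.
4. Rock induced yeast on matrix for two hours at 0.85 × 10⁶ per cm², covering diversity tenfold.
5. Immediately transfer nonbinders and two washes to the cells, rock for two hours, and wash three times.
6. Scrape into SD-CAA, count by dilution plating, and regrow. Count the scraped matrix fraction without carrying it forward.

Express each recovery as output over input. Stop when cell recovery divided by matrix recovery is well above one and the control is clearly exceeded. Verify clones on both substrates, then in soluble form on live cells and sections.

This model is idealized, and subtraction's separate contribution is untested. If measured matrix recovery is already at background, omit the subtraction.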